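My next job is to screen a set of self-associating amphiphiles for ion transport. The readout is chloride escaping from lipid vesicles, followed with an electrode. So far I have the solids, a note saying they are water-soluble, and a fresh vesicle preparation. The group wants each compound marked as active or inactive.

I should use 5 mM stocks in neat DMSO, added directly to the vesicles alongside matched solvent blanks, and retest any aqueous negative that way. Compounds like these can transport from DMSO yet look inactive from plain water. That isn't universal: findings differ among labs, and 95:5 water/ethanol can give potency similar to DMSO in a pH-gradient assay. Since the discrepancy is unexplained, I'll try a few compounds from all three solvents in my own assay, at equal doses on the same vesicles. Stock solvent and concentration will accompany every result.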